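After sixteen hours of genetically triggered killing and a recovery period, fly larval tissue shows a stress reporter mainly in its survivors. Yet a shorter pulse with recovery reveals that dying cells respond too. Advanced death probably depletes the reporter, making responders look indifferent.

In cultured axons deprived of growth factor, the drug jasplakinolide preserves the regular spacing of the scaffold protein spectrin, but empties some stretches of it for unknown reasons. Scoring only stained stretches flatters the drug, so axons are traced with a separate stain.

In both cases, the experiment alters the signal used to judge it, and a blank is easily misread.

**Exercise**

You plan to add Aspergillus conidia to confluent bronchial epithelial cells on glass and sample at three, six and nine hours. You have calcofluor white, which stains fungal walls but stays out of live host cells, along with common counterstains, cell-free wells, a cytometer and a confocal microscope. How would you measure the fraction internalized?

**Solution**

It is tempting to stain live wells and call dim conidia internal. That also interprets a blank, and fails if the conditions themselves weaken staining.

Here the epithelium corresponds to the killing pulse or drug, and wall staining to the reporter or spectrin. Epithelial cells suppress conidia without engulfing them, and stalled germination probably leaves less carbohydrate to stain. External conidia therefore look dim beside cell-free controls, even time-matched ones, and uptake is greatly exaggerated.

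Choosing your earliest sample won't help as a shorter pulse does in flies, because the error is already large at three hours. Measure position instead. Label all conidia before adding them, and hold serum constant. At each time, fix and outline the membranes with fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes. Collect full-depth z-stacks and classify 100–200 cell-associated conidia per well, accepting only fully enclosed ones as internal. Report 100 × internal / (internal + surface-bound).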